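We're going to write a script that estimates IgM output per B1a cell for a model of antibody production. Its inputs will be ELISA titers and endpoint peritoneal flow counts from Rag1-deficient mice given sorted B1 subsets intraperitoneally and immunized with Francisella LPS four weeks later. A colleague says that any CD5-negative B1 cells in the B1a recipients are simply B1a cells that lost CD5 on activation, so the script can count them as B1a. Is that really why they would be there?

That is only a possibility, as contaminating B1b cells might instead outgrow the B1a cells. Write specific IgM as T = A + B, the contributions of B1a-derived and B1b-derived cells. Output per B1a cell requires A, but ELISA gives only T, and CD5 counts don't reveal ancestry. Even equal titers across groups therefore leave A unknown in mixed mice.

Mixing varies between labs, so have the script calculate both subsets per recipient (live lavage cells × fraction of live cells) and compare their proportions with the input. For mixed recipients, omit the per-cell estimate and output titers by population transferred.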